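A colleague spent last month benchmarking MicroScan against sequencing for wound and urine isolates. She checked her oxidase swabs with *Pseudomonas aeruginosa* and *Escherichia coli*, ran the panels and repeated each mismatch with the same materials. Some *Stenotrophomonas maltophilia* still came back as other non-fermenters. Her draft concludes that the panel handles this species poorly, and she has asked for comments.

The conclusion is premature. Certain oxidase products read this species as positive, which alone can change MicroScan's answer. Neither her controls nor her repeats would show that. She should test her swabs and another manufacturer's product on controls and roughly ten separate, confirmed *S. maltophilia*, preferring whichever reads those as negative while detecting *P. aeruginosa*. She should then cross-check suspect positives and recalculate with the preferred reading and existing wells, keeping positives both products confirm. Correct identification at 85% probability or more implicates oxidase. With evidence scarce, she should report her own disagreement rate.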